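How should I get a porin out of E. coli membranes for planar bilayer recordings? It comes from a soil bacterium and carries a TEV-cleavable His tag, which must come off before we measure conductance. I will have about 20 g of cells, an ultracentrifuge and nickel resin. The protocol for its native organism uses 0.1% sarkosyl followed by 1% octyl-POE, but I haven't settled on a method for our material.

The recipe you have includes a preliminary clean-up that was worked out in a different host. A treatment meant to remove contaminants also acts on whatever stays behind, and its being harmless in one starting material doesn't establish that it is harmless in another.

In your case, sarkosyl would clear the inner membrane, with the porin exposed to it throughout. A porin made in E. coli can come out of that step insoluble, even though the two-step method works in its own organism. Nobody knows why, and the evidence is narrow, as many porins tolerate it. If yours doesn't, you would lose usable channels to the pellet and might blame misfolding.

Try extracting total membranes directly, with a small sarkosyl-treated portion for comparison. Blot matched amounts of all pellets and supernatants, wash included, and keep sarkosyl only if recovery is good.

For the direct route, start with 5% Elugent in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl, with EDTA-free protease inhibitors, overnight at 4 °C. Spin at 100,000 × g for an hour, dilute the supernatant fourfold and bind it to nickel. Wash with 30 mM imidazole and elute with 250 mM, both in 0.25% Elugent. The chromatography steps can take over the removal of inner membrane proteins. SB3-14 at 1% is another candidate extractant, but it can inactivate TEV, so run a small digest in your chosen detergent before committing the cells.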